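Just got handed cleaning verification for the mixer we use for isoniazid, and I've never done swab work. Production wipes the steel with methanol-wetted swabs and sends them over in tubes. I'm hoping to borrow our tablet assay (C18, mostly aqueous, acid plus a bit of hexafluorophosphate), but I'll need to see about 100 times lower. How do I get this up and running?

Your assay is a good starting point, but remove the methanol before injecting. With dilute hexafluorophosphate eluents, even a microliter can distort the peak, and you'll want larger injections for sensitivity.

First get the residue limit from QA. For example, 1 µg/cm² over 25 cm², extracted into 5 mL, gives 5 µg/mL. Aim to quantify a third of your limit or less.

- Agree on a fixed area, typically 5 × 5 cm, wiped in two directions with polyester swabs. Include blades, seals and the discharge.
- Dry the swabs in their tubes under nitrogen, add 5 mL of eluent, sonicate for 10 minutes and centrifuge.
- Inject 50 µL, detecting near 265 nm, with standards in eluent. For more signal, extract into 2 mL or inject 100 µL.
- Overlay six injections of your highest spiked swab extract. If the shape varies, check for leftover methanol, then try about 20 mM hexafluorophosphate, readjusting retention with organic solvent.
- Spike matching steel coupons at 50, 100 and 150% of the limit, dry, and have production swab them in triplicate. Recovery above 70% is a common target.
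- Validate specificity, linearity, precision, quantitation limit and swab holding time, including swab and detergent blanks.

If drying is slow or loses analyte, ask QA about water-wetted swabs, since isoniazid dissolves readily in water. With sensitivity to spare, simple dilution in eluent may do.

Keep acetone away because it reacts with isoniazid, and use separate glassware from the tablet assay.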